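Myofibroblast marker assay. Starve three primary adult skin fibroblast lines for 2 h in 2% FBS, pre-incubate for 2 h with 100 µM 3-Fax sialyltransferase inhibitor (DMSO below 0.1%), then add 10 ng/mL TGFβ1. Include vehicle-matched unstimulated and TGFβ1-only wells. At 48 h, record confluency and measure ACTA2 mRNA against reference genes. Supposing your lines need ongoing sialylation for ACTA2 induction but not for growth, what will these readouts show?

Timing is worth considering first. Assuming the usual cell-permeable, peracetylated form, 3-Fax must be converted to its active nucleotide sugar, and existing sialoglycans disappear only through turnover. After two hours, the cells will still be well sialylated and early TGFβ1 signalling may be normal. However, ACTA2 induction builds over a day or two with sustained signalling, and new sialylation should be inhibited for most of that period. Provided the inhibitor stays in, the lag should soften the effect without hiding it.

Toxicity could also lower a myofibroblast marker, but 100 µM is a commonly tolerated concentration, the DMSO is low and matched, and your cells do not need sialylation for growth. Reference genes correct for simple cell loss, so misleading suppression would require substantial stress in the survivors. That is unlikely here and would probably show in confluency or reference gene levels.

You should see ACTA2 mRNA rise with TGFβ1 alone and rise clearly less with 3-Fax, probably remaining somewhat above the unstimulated level, with the magnitude varying between lines. Confluency should be similar with and without inhibitor, allowing for small changes in cell spreading. That pattern would support a requirement for sialylation in ACTA2 induction.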